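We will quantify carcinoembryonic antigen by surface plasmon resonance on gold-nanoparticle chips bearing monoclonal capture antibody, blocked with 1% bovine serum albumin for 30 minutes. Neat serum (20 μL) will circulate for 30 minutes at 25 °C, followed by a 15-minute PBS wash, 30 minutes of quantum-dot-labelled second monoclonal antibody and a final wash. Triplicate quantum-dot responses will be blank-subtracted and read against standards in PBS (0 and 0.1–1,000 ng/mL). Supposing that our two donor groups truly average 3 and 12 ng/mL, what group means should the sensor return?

I picture a carcinoembryonic antigen molecule entering the chip. It is a robust, soluble glycoprotein, so half an hour in its own serum at 25 °C leaves its epitopes intact. At roughly 15–70 pM, it has little competition from its own kind for capture sites. Once caught, it sits through 45 minutes of washing and labelling, plus the final rinse. A good monoclonal will mostly hold it, and a molecule from the standards faces the same chance of escape.

What about the serum proteins landing around it? Some will stick despite blocking, and their mass could swamp a direct resonance measurement. Here, though, the serum is washed away before the quantum dots arrive, so the remaining deposit belongs to the baseline of the labelling step. To read falsely high, it must recruit the second antibody. Heterophilic antibodies can do that in occasional donors, but I wouldn't expect them to dominate the group means.

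Could serum hinder capture in the first place? My molecule diffuses somewhat more slowly than in PBS, which could lower recovery, at a rough guess by anything from a few percent to a quarter. However, circulating just 20 μL for 30 minutes gives it repeated chances to bind, which softens that penalty. Any proportional loss would also affect both groups alike.

I therefore expect means of about 3 and 12 ng/mL, perhaps slightly low, with the fourfold difference preserved.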